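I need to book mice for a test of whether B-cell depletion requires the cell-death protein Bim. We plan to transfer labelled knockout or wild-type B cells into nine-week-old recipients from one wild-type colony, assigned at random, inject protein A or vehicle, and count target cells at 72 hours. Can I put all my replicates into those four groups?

A knockout can lose more than its name suggests, and the named gene then takes all the blame. A fly mutation assigned to one protein can likewise deplete a second made from the same RNA. Since protein A works through host IgG, a knockout host with different antibody subclasses could show weak depletion for an indirect reason. I would then have to give both genotypes a common IgG.

For that to happen, though, the antibody pool must vary with genotype. Here only the transferred cells differ, and randomised wild-type recipients supply the circulating IgG. I'll book the four groups, split the replicates evenly, and calculate each donor genotype's depletion against its own vehicle mean.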